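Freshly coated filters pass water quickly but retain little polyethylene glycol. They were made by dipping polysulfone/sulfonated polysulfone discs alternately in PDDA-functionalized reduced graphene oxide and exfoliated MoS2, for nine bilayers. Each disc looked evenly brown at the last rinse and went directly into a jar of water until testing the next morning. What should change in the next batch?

Dry the next batch at 60 °C for 10 minutes after the last rinse, and only then immerse it. Electrostatic attraction alone may not hold a never-dried coating on this support, so check the old jars for floating brown film. Brief drying helps the coating stay attached, probably by improving contact. Stop short of complete dryness, because a dehydrated support loses its permeability. With your nanosheet polycation, expect permeability to fall by only about a fifth. The adhesion evidence is visual, so soak dried and undried discs and look for bare patches.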